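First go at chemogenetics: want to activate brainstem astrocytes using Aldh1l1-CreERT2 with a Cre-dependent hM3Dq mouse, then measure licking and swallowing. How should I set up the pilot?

I'd make the activation local from the start. That cross puts hM3Dq in astrocytes throughout the CNS and in some peripheral cells, including liver, so systemic agonist could change licking through arousal or malaise. The driver can also reach Schwann cells in tongue nerves, so an effect could arise in the tongue itself.

The simplest route is to inject AAV5-GfaABC1D-hM3Dq-mCherry, about 100 to 200 nL per side, and wait three to four weeks. Target the nucleus of the solitary tract for swallowing, or the intermediate reticular formation for lick rhythm. If you're committed to the cross, give tamoxifen at 75 mg/kg daily for five days, wait four weeks, and infuse CNO through a cannula, accepting some spread.

Start with about six mice per group, with mCherry-only virus or tamoxifen-treated Cre-negative littermates as controls. Train them on a lickometer until stable, then give everyone vehicle and agonist in counterbalanced, blinded sessions at least 48 hours apart. For the viral version, try CNO at 0.3 and then 1 mg/kg IP, 30 minutes before testing. Watch breathing and locomotion closely, since cardiorespiratory circuits are next door.

Record lick count, interlick interval and intake. Licks don't measure swallows, so use videofluoroscopy if available, or count water-evoked swallows by EMG in a terminal anesthetized session.

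Before running behavior, check expression in two or three mice with SOX9 and NeuN, because even a little neuronal hM3Dq could explain an effect. If you use the cross, also stain tongue for the receptor's tag with S100, since the extent of recombination in healthy tongue is uncertain.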